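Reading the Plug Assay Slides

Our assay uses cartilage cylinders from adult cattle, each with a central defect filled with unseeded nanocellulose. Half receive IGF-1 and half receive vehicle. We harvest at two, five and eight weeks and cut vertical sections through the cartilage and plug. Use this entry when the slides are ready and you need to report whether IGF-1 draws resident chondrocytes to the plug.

Ordinarily the highest count wins, but eroding cartilage apparently releases cells, which can flatter deteriorating controls.

1. Score surface erosion blind, from 0 (smooth) to 3 (completely lost), beside every plug count, because the cells' source matters.
2. Compare explants within each harvest, both unadjusted and at similar erosion, since treatment may alter erosion. Without overlapping grades, attraction stays unresolved.
3. Read both measures together, because fewer cells with smoother cartilage suggests protection, while more cells without more erosion supports recruitment.
4. Check the association across several cattle, since outside findings conflict and matching is unvalidated.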